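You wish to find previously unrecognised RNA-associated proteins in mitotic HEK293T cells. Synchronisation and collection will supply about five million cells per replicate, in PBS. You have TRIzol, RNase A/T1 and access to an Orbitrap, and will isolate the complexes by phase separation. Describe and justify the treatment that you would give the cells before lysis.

Model answer: A scarce sample faces a denaturing purification, which most complexes survive only if covalently bonded. In any such scheme, the bonding efficiency caps the yield, and a low cap hides the least abundant components first.

Standard 254 nm UV probably bonds only a small proportion of bound proteins. It would tend to return familiar, plentiful binders, falsely suggesting that mitosis offers nothing new.

I would instead fix with 0.1% formaldehyde in PBS for 10 minutes at room temperature, and quench with 125 mM glycine for 5 minutes. This recovers much more protein while preserving RNase dependence and excluding abundant non-binders. I would verify in mitotic cells that hnRNP C appears only after RNase and that histone H3 and actin stay out. As formaldehyde may also retain indirect partners, I would then use UV to confirm direct binding by the key candidates.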